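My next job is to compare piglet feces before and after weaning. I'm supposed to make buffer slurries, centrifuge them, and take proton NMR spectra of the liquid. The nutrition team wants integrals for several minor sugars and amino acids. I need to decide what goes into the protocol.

Unfiltered rat and chicken fecal water has a variable broad background that inflates weak integrals. Piglet samples might too, so I'll overlay equally scaled spectra at 1–5 ppm. Flat baselines at zero plus sharp TSP would let me integrate normally. Failing that, I'll split a few samples, put one half through washed 3 kDa filters, and run both halves and a filtered buffer blank identically. Distorted filtrates or a distorted blank would send me first to phasing, water suppression and the filters. If background or broad TSP appears only in unfiltered halves, I'll filter the whole set.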